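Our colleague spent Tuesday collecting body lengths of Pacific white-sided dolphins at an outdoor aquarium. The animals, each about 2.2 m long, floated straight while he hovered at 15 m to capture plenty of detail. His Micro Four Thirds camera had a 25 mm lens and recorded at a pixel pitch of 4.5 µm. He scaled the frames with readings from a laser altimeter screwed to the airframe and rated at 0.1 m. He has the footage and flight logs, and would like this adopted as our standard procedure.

The detail that matters is the 15 m hover combined with a scale taken from the laser. Length equals pixel count × pixel pitch × height / focal length, so it inherits the full percentage error in height. The rating suggests under 1%, but tilt and faulty returns from water can raise effective error to 0.3–0.4 m, or over 2% here. A two-pixel marking error contributes only about 0.25%, and posture adds little for straight animals. He has reduced a small error by enlarging the dominant one.

He should start at 45 m, expecting lengths roughly two to three times as precise with similar mean accuracy. That expectation rests on limited evidence, and height error is the inferred cause, so he should settle the procedure as follows.

1. Photograph a floating target of known, dolphin-like length at several heights from 15 to 50 m, making repeated, separate hovers at each.

2. Calibrate the lens, smooth spurious laser readings and correct for tilt, since his altimeter leans with the aircraft.

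3. Calculate the mean and standard deviation of relative length error at each height. Mark some images repeatedly to obtain the marking error k in pixels.

4. Fit CV² = (s/H)² + (kpH/(fL))² + c². CV is the relative standard deviation, H is height, p is pixel pitch, f is focal length and L is target length, with all lengths in metres. Estimate effective height error s and height-independent variation c from the data.

5. Fly near H = √(Lfs/(kp)), staying within the permitted and tested range. If k = 2 and s = 0.35 m, his dolphins call for about 46 m. Using the rating would misleadingly give 25 m.

6. Check bias and spread on new flights, and make sure the rostrum and fluke notch remain visible.

Tuesday's lengths can be kept, provided their wider uncertainty is recorded.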